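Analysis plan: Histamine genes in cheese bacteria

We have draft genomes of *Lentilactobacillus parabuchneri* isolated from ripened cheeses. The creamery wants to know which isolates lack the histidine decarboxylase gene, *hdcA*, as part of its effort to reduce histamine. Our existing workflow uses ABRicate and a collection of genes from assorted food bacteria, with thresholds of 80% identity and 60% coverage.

A gene can differ enough between species to fall below a search cutoff. This probably explains why VFDB at our thresholds can miss *ail* throughout *Yersinia enterocolitica* carriers yet detect other virulence genes and *Y. pseudotuberculosis ail*.

We do not know whether *hdcA* behaves similarly, so we will first screen a proven *L. parabuchneri* carrier under identical conditions. Failure will void the workflow's negatives. We will then annotate every assembly with Bakta and align candidates to that carrier's *hdcA*. Absence will be reported only where a validated search and annotation agree.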